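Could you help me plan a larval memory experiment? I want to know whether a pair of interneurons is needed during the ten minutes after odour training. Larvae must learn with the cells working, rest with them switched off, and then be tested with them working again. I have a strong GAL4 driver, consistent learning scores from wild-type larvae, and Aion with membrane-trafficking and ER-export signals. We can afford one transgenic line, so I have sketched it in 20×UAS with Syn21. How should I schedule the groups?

Change the vector before scheduling anything. Use 5×UAS, such as pUAST-attB at attP2, and drop Syn21 as a precaution. Your trafficking signals put more channel on the surface, so less expression is needed, and an excess can disturb neurons before any activating light. Larvae that never learned properly would then look like larvae that forgot. This risk is known from just one nociceptive circuit, so check your own cells.

1. Compare learning and odour preference in dark-reared, retinal-fed larvae with both parental controls and no-retinal siblings. If either is abnormal, exclude light leaks and lower expression.
2. Once they match, train in darkness and give 460 nm light at 0.08 mW/cm² for 30 seconds. The open fraction falls roughly as exp(−t/15 minutes), leaving about half after your rest period.
3. Reset with 595 nm at 7 mW/cm² before testing. Confirm duration and reversal in separate animals.
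4. Include unlit, immediately reset and illuminated parental groups.

Raise expression only if unlit larvae behave normally and inhibition proves inadequate.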